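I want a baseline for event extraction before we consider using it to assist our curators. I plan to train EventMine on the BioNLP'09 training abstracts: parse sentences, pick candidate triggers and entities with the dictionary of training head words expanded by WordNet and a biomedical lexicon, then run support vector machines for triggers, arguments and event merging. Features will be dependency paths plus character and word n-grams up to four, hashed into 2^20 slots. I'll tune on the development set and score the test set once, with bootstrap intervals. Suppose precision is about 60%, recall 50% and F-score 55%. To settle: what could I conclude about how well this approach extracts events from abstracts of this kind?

If the 55% later proved misleading despite a clean test, the cause would have to be something that the development and test sets share. The main candidate is the task's inputs. BioNLP'09 supplies gold protein annotations and draws on abstracts about transcription factors in human blood cells. Automatic protein recognition or a different subject area would probably lower performance noticeably. That limits extrapolation to live curation, but leaves the benchmark valid.

The dictionary could also silently exclude unfamiliar triggers. However, scoring against the full gold annotation counts those events as misses, so the loss is already included in the 50% recall. Since the dictionary comes from training data and general resources, it does not leak test answers.

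Hashing is similar. The n-grams and paths may well outnumber the roughly one million slots, making collisions common, but sparse, redundant features usually tolerate this with little loss. Any damage is included in the measured score, and there is no plausible route to inflating it.

The result would therefore stand as a sound baseline. On unseen abstracts of this kind, with proteins supplied and under the stated matching criterion, the approach recovers about half of the annotated events, and about three in five predictions are correct, within the bootstrap intervals. Simple events such as gene expression will probably score better than binding and nested regulation. That performance justifies trialling it as a source of suggestions for curators, who would still need to reject about two in five and find the missing half.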